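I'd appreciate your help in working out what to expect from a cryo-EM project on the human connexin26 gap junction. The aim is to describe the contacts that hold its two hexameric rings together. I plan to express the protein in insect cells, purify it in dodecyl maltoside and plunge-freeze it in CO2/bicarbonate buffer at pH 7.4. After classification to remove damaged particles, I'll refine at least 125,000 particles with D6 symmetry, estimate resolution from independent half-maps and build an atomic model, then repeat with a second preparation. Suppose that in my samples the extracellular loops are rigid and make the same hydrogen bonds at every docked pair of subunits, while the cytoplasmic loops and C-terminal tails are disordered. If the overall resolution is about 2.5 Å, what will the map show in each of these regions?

A reconstruction reinforces whatever occupies the same position in every particle, and D6 refinement additionally treats all twelve subunits as equivalent. If the docking contacts differed around the ring, symmetry would blend them into a misleading average. Here the loops are rigid and every docked pair makes the same bonds, so averaging improves their signal without erasing anything. The cytoplasmic segments vary from particle to particle, and dropping symmetry would not recover a structure they do not have.

The other comparison is between half-maps. Their agreement gives an overall resolution dominated by the ordered protein, so 2.5 Å will not apply everywhere. Both halves also share the imposed symmetry and cannot validate it, but that assumption holds at this interface.

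The extracellular loops should therefore be among the best parts of the map, at about 2.5 Å or somewhat better, with continuous backbone, clear density for most side chains, three disulfides per subunit and possibly ordered waters. The model should define the docking contacts, including those around Asn54 and Gln57 in the first loop and Lys168, Asn176, Thr177 and Asp179 in the second. Hydrogen bonds will be inferred from distances and geometry, since hydrogens will not be resolved. The cytoplasmic loops and C-terminal tails will show weak, diffuse density or none, fading beyond the ends of the transmembrane helices, and should be left unmodelled. The second preparation should reproduce this pattern, and the missing regions will not prevent a description of how the rings dock.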